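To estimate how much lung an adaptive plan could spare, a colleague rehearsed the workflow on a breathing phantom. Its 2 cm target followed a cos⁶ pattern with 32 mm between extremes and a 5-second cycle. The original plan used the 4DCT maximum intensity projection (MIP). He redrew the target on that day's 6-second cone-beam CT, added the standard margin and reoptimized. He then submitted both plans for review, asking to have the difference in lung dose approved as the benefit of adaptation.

Any apparent sparing is likely to come from leaving part of the target's path untreated. With motion weighted toward exhale, a fast scan catches the remaining positions from too few angles to make them contourable. For this target, the outline matches the MIP up to 10 mm amplitude and then gives way abruptly. From 15 mm, it holds at roughly 1.2 times the stationary volume.

His amplitude A is half of 32 mm. For diameter d, the stationary volume πd³/6 is 4.2 cc, and adding πd²A/2 gives a path of about 14 cc. His new contour probably encloses only 5 cc, however convincing it looks. A routine setup margin will not replace the missing length.

He should obtain a 60-second scan, align all images on the fixed phantom body, and segment at −600 HU with manual cleanup in a constant lung window. Once the slow scan confirms the MIP, he should replan on that full envelope and recalculate lung dose. This behavior is untested in patients, and an amplitude series would show where it begins on his scanner.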